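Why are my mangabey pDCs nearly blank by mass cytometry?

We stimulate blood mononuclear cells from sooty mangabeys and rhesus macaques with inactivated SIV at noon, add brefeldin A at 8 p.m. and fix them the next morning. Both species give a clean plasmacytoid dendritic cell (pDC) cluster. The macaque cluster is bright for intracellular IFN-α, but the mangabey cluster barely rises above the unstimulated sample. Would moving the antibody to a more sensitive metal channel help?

Move brefeldin A to 2 p.m., two hours after the virus, for both species. IFN-α induction is already strong by then, and it fades sooner in mangabeys. By evening, their cells may have secreted most of their interferon, and no metal tag can detect protein that has left the cell. Also stimulate straight after the draw, since a few hours' wait may sharply weaken mangabey pDCs. Direct evidence on both timing effects is thin, so split one fresh sample and compare blocks at 2, 4 and 8 hours before changing your panel.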